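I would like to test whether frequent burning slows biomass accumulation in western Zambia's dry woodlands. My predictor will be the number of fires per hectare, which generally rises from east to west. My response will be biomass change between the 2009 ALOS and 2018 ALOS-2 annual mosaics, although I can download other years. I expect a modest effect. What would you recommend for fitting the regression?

Repair the response variable first. Stripes along orbital paths could masquerade as your east–west fire effect, and switching sensors can shift stable woodland by roughly 25% in power. Experience shows that correcting for moisture alone can leave false change.

Cross-calibrate over unchanging woodland, then composite several years per period, locally downweighting years that repeatedly give outlying change. That weighting has no demonstrated advantage, so compare its path edges and reserved stable sites against simple averages. Retain any existing moisture correction that helps there. Fit your fire model to the cleanest map.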